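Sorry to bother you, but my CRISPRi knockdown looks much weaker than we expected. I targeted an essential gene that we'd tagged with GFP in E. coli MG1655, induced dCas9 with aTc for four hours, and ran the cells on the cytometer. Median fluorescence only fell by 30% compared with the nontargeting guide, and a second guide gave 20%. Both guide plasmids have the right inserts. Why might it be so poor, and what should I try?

My best bet is leftover protein. A stable GFP fusion disappears by dilution, and depleting an essential protein slows growth and often enlarges cells, hiding good repression.

1. Check this first with RT-qPCR after one hour of induction, plus OD and microscopy. If mRNA is well down, CRISPRi works. Keep cultures exponential by dilution for six to eight hours and measure fluorescence per cell area.

2. If mRNA stays high, dCas9 induction may be weak. Try fresh, light-protected aTc at 100 to 200 ng/mL, testing a proven guide against nonessential GFP.

3. If that control works, redesign your guides to target the promoter or pair with the nontemplate strand early in the gene.

Check the histograms too. Two peaks suggest escapers, so restart from fresh transformants.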